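Dear student,

Inactive tetanus toxin is meant to show how a fruit fly behaves when it makes a foreign protein but its neurons still signal. Unfortunately, it can weaken larval attraction to pheromones by itself, perhaps through some indirect toxicity. Anyone who takes those larvae as normal underestimates how much the silenced ones have lost.

People measuring how engineered bacteria capture non-infectious virus particles have a related difficulty. Their blank is a particle without the targeted envelope protein, but it can be stickier than the real thing, probably through sugar binding. Subtracting it erases genuine capture. Each control was built to lack one activity, and was then trusted to lack all others.

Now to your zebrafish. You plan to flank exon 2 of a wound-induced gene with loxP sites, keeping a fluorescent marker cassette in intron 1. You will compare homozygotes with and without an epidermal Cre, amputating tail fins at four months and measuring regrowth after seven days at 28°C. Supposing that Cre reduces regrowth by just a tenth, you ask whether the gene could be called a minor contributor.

Your reference is also a manufactured one, and whatever it does unaided will vanish in the subtraction. The unrecombined allele corresponds to the inactive toxin or the blank particle. If its cassette hampers splicing, your controls may already regenerate poorly, and that tenth could be the remnant of a large effect.

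I can't tell whether this will happen in your fish, but it does happen in mice. The Atf4 floxed allele MGI:4360510 behaves as a null without Cre, because its cassette disrupts the first splice donor.

So sequence across both insertions, then intercross heterozygotes without Cre. Compare homozygotes with wild-type siblings for regrowth and for protein in wounded fins, since uninjured tissue may be blank in both. Normal results, with protein lost after Cre, would support your reading. If expression is reduced, include wild types in every experiment, and if it is absent, make a new allele.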